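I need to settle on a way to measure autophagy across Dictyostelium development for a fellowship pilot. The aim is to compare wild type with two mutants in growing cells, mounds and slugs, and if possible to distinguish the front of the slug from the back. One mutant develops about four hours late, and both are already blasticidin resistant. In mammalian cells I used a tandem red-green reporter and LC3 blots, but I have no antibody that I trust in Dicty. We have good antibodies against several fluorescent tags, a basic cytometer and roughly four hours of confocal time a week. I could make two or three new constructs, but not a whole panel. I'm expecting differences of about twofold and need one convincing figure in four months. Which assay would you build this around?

I'd build it around a GFP cleavage blot, using the cytosolic cargo GFP-PgkA on a G418 vector. Lysosomal delivery releases relatively protease-resistant GFP, so free GFP over total GFP reports flux using antibodies you already trust.

Spend the first month validating it in wild type and an atg1 null, since it is better established in single cells than in slugs. Free GFP usually needs partial lysosomal neutralization to accumulate, so start with two additions of 100 to 150 mM ammonium chloride, two hours apart, alongside untreated cells. For mounds and slugs, dissociate and find the shortest treatment that works, because dispersed cells start losing their developmental state. Check with a lysate dilution series that you can resolve twofold.

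Then collect by morphology, starting the slow mutant four hours earlier, and run four independent developments. For front versus back, cut off the anterior fifth and pool pieces from about 50 slugs initially, loading equal protein.

Make RFP-GFP-Atg8 your second construct and use your confocal hours for a supporting panel in intact slugs. It is also your fallback if dissection yields too little, though reporter aggregates in mutants can mimic autophagosomes. I'd reserve cytometry for checking expression, as a twofold flux change may barely shift whole-cell color.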